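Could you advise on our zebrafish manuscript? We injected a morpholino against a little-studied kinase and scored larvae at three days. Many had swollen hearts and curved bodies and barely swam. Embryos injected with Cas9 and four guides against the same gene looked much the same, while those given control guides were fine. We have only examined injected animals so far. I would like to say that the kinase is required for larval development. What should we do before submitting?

Raise germline mutants before making that claim. Swelling, curvature and poor swimming follow many unrelated insults, so your two treatments could match through different side effects. Cross carriers of two independent, sequenced null alleles and score their offspring under the same conditions, checking maternal contribution if they look healthy. If nulls share the defects, claim a requirement, ideally with rescue. Otherwise, inject each reagent into nulls and wild types. Persistent defects in nulls indicate an artifact of that reagent, whereas protection fits genetic compensation. Until then, describe the requirement as unconfirmed.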